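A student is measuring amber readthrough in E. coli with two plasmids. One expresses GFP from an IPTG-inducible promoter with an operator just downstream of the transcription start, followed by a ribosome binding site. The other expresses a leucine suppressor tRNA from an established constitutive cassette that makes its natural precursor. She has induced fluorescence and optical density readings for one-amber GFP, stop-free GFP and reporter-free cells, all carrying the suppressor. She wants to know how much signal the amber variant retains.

**When can an operator disable a suppressor tRNA?**

It can do so when transcribed onto the tRNA's 5′ end, where removal by RNase P is not assured. A hammerhead ribozyme cutting just before the tRNA can then restore function.

**Does her experiment need that precaution?**

It does not. Her operator is copied into the reporter's mRNA, while the tRNA is made separately without a foreign leader.

**How should she calculate retention?**

She should divide each fluorescence reading by its optical density, subtract the reporter-free value, and divide the amber result by the stop-free result.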